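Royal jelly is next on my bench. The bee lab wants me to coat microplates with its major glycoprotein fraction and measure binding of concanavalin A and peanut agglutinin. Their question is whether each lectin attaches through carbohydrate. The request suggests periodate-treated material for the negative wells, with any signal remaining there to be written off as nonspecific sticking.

Peanut agglutinin recognizes galactose, which catches my eye. On some plate-bound mollusk hemocyanins, periodate boosts binding of another galactose reader, macrophage galactose-type lectin, while cutting mannose receptor binding. For my proteins and lectins the direction is unsettled, so I'll assume neither loss nor gain.

Oxidation leaves chemically modified glycans behind, so I can't dismiss leftover signal as sticking. A PNGase F digest, though not sugar-free either, will help me spot periodate-specific changes. I'll coat equal concentrations of native, oxidized and digested material and test both lectins on all three.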